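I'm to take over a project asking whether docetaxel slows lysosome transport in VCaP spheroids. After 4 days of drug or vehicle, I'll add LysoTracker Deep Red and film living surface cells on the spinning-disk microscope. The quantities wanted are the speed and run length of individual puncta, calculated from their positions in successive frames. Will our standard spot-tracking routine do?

The usual routine detects spots and links them between frames, and its weakness is losing faint ones, which I'll check by eye as always. Interpreting brightness would take more care. Total Deep Red in treated VCaP spheroids falls with dose, generally alongside ATP, and I'd verify that in the same wells before scoring viability. But my measurements come from positions, so that issue doesn't arise.

I'll keep the frame rate and temperature constant, link the puncta, and calculate speeds and run lengths for each spheroid. The standard routine goes ahead.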